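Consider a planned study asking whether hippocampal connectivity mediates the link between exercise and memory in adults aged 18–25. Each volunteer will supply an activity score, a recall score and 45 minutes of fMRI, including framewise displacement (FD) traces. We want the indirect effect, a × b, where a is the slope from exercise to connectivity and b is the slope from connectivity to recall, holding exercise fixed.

Both slopes involve connectivity measured in a moving head. Averaging frame-to-frame shifts discards their order and unevenness, and in young adults magnitude represents only about half the variance across FD features. If the remainder tracks both exercise and connectivity, which is unproven, a × b could inherit bias.

So compute features for magnitude, spikiness, frequency content and autocorrelation, average across runs, standardize, and take five principal components. Test their links with all three variables. Report a × b with mean FD in both regressions, then with the components added, and build on it if it survives.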